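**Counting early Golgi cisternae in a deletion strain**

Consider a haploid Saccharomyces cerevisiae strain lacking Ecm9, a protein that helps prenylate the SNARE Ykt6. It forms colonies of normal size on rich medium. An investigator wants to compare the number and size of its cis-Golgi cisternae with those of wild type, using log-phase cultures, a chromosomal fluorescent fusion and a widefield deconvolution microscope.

Select a marker outside the impaired pathway, preferably one already tagged in the mutant. Here, begin with Yol107w-3×EGFP, which both strains tolerate.

The customary markers, Anp1 and Mnn9, carry two risks. Bulky fusions can be unobtainable in ecm9Δ despite its healthy colonies, probably because they further weaken mannosylation. Both enzymes are also depleted from its Golgi, so even a viable fusion could falsely suggest missing cisternae.

Evidence is limited to one background, and lethality is only inferred. Before counting, test Yol107w's cis localization against Anp1 in wild type, and measure total and punctate fluorescence in each strain.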